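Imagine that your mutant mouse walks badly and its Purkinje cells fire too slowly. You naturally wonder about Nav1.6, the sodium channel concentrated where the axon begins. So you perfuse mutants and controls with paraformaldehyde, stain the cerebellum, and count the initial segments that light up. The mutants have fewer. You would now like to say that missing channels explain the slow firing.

Remember that you counted places where an antibody gave a visible signal. Fixation can hide its target, and faint labeling can slip below detection, more so in one genotype than the other. Blinding cannot correct that. With glyoxal and a better antibody, you may find nearly every segment positive in both groups. Even retreating from “absent” to “reduced” is therefore premature.

You have to stain again. Fix new animals in 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Select your antibody on control sections, and accept it only when almost all segments show Nav1.6. Attend to both choices, because we don't know how much of the benefit belongs to glyoxal alone.

How do you find a segment independently of its channel? Ankyrin-G is everywhere in the granule layer, so look for the Kv1.2-positive basket cell pinceau, visible by postnatal day 17. Confirm that both groups have it, then calculate the percentage of those segments containing Nav1.6 in each animal.

If the percentages match, go and record. The sodium current could still be smaller.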